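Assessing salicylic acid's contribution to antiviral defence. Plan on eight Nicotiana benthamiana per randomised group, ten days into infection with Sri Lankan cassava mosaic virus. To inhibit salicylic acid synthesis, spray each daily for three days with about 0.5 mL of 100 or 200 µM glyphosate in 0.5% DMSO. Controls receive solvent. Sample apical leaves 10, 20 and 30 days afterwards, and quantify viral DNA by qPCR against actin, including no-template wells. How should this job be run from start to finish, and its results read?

I first ask what using glyphosate this way assumes: that the tissue can lose its shikimate pathway and otherwise behave normally. That might hold briefly in mature tissue, but I am sampling growing tips for a month. Glyphosate accumulates there and restricts chorismate, which supplies aromatic amino acids and folate as well as salicylic acid.

Could the dose be too small to matter? Three sprays deliver about 25 or 50 µg per plant, roughly a few percent of a field dose. That can plausibly yellow and stunt the apex, and any dose blocking salicylic acid synthesis this way also restricts those other products. Because the virus depends on host DNA and protein synthesis, its load could fall even with weakened defence. Solvent controls and actin normalisation cannot separate these effects.

I would therefore not run this as written, since a change in either direction would show only an effect of glyphosate. I would compare NahG plants with matched wild type, eight per group, alongside uninfected controls. At the planned times I would record growth, confirm reduced apical salicylic acid, and measure viral DNA against actin with no-template wells. Higher viral load with lower hormone and comparable growth would support a defensive role. Any retained glyphosate arm needs uninfected sprayed plants, hormone measurements and a salicylic acid rescue.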